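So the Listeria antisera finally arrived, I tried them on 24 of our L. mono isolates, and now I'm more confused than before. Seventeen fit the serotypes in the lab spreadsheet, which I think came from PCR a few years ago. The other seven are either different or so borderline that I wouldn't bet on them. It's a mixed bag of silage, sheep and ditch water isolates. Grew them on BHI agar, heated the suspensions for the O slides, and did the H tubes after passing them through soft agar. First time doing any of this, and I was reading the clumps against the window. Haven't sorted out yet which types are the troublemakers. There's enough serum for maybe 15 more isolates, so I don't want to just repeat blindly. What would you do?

I'd suspect the reading first, though some mismatches may not be real. PCR only gives groups: 1/2a with 3a, 1/2c with 3c, 1/2b with 3b and 7, and 4b with 4d and 4e.

1. Check the seven against those groups, noting whether O or H disagrees. If a spreadsheet 1/2b clearly reads as 4b or 1/2a, you may be right. Some strains, including ones from water, have lost or gained marker genes and give the 1/2b bands however often you repeat the PCR.
2. Streak remaining problems to single colonies and repeat the PCR, which catches mix-ups without using serum.
3. Retest only doubtful factors, blinded, alongside a known strain and a saline control. Read slides within a minute against black with side lighting. Clumping in saline invalidates the result.
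4. For weak H reactions, passage three times at 25°C, since flagella are poorly expressed at 37°C. Don't shake the tubes before reading.

Send persistent conflicts for sequencing (core-genome typing) or reference serotyping, as some strains react atypically.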